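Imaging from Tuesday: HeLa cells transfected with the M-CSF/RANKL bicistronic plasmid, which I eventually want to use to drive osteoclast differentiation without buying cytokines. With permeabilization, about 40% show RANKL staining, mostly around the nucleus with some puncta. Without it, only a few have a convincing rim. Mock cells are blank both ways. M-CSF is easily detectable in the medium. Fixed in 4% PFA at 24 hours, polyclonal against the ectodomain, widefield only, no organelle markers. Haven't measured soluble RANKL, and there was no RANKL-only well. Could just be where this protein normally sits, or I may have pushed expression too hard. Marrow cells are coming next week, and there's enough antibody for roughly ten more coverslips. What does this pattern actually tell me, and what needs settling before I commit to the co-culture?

Your cells make RANKL and secrete M-CSF, but you haven't yet shown that they deliver enough RANKL to drive differentiation. My best bet is ordinary trafficking, since RANKL often sits largely in the Golgi and lysosomal compartments, and widefield easily misses a thin surface signal. Shedding could also weaken the rim. ER retention from overexpression is next, particularly if you see a nuclear ring and reticular staining in the brightest cells. If the linker is a 2A, an uncleaved fusion is also possible, and gene order may matter. RANKL is a type II membrane protein, and placing one after a secreted protein can nearly abolish surface display while secretion looks normal, though this is uncertain for RANKL.

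I'd settle these in order:

1. Check the map for linker, gene order and species. Human M-CSF and RANKL work on mouse marrow, but mouse M-CSF works poorly on human cells.
2. Measure surface RANKL. Stain live cells on ice, ideally for flow after EDTA detachment, comparing mock, your current dose, a quarter dose topped up with empty vector, and RANKL alone if available. Better surface staining with less DNA suggests overload, while better staining with RANKL alone implicates the construct.
3. Measure soluble RANKL and M-CSF in 48-hour medium by ELISA. Plentiful RANKL would support shedding and make conditioned medium an option, but a negative won't exclude contact-dependent activity.
4. If surface and soluble RANKL are both low, spend two coverslips on GM130 and calnexin costains, and blot for a fusion if you used 2A. If RANKL follows secreted M-CSF and a 2A, also rebuild with RANKL first and compare surface staining. Persistent ER retention or fusion would send me to separate plasmids or a secreted RANKL ectodomain.

Treat next week as a pilot, because function is the deciding test. For mouse marrow, expand macrophages in M-CSF for three days, then compare transfected HeLa, mock HeLa plus M-CSF, conditioned medium, and a positive control with about 30 ng/mL M-CSF and 50 to 100 ng/mL RANKL. Include mock HeLa with both cytokines to reveal inhibition, and score TRAP-positive cells with at least three nuclei after five to seven days.

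HeLa will overrun the culture, so seed sparsely after mitomycin C treatment and thorough washing. Freeze spare marrow for a second attempt.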